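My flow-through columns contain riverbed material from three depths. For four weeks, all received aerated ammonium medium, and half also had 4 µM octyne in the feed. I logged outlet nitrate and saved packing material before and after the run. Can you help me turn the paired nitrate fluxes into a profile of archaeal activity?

First measure bacterial amoA in the saved packing. Even continually supplied octyne may leave sediment bacteria active, so your profile could simply trace how inhibition varies with depth. Bacterial growth in treated columns that exported nitrate indicates escape, although washout could hide such growth.

If you find it, fit fluxes and gene counts from treated and untreated columns together, allowing for growth and flow. Estimate the surviving fraction of bacterial activity for each depth before assigning shares. Without evidence of effective inhibition, label the flux "octyne-resistant" and note that bacteria may contribute.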